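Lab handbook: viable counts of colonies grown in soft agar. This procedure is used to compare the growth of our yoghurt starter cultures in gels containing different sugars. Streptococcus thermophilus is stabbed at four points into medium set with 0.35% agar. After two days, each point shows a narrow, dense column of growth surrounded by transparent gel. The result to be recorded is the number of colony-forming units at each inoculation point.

1. Use the visible growth as your sampling boundary. That boundary misleads with swimmers such as Bradyrhizobium, which can populate clear soft agar at 10⁷ CFU/ml or more. S. thermophilus is nonmotile, so no wider survey is needed.
2. Core the whole column with a slight margin, because the cells remain along the stab.
3. Homogenise it in diluent and record the total volume, because trapped cells must be released.
4. Plate serial dilutions to obtain separate colonies. Report colonies × total volume ÷ (plated volume × dilution), which gives CFU per inoculation point.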